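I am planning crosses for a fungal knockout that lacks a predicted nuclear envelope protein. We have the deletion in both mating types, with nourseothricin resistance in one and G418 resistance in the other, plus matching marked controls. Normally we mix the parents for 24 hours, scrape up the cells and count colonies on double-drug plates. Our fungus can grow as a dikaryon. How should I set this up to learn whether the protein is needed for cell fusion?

The essential addition is a fusion measurement that does not require growth. Colony yield is fusion multiplied by outgrowth, and blocking nuclear fusion can reduce outgrowth even in a fungus that makes dikaryons. In *Cryptococcus deneoformans*, where karyogamy often comes early, cells without KAR5 fuse normally, yet one mutant parent is enough to lower counts three- to fourfold.

1. Find out when your strains fuse their nuclei. Give each parent a different nuclear color and inspect early fusion products. Accept only a single nucleus containing both colors, since unisexual growth also yields monokaryons.

2. If karyogamy is early, provisionally allow for a quarter to a third of the usual colonies. Add plates with three to four times more cells, and refine this with a pilot dilution series.

3. Set up crosses with zero, one and two knockout parents together. A normal partner may not provide rescue.

4. For each cross, divide double-resistant colonies by total colonies on drug-free medium, correcting for dilution. Then calculate R = knockout frequency / control frequency.

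5. Make one parent fluorescent. After 24 hours, examine about 100 pairs connected by conjugation tubes per cross, recording the fraction with signal in both cells. Calculate F = knockout fraction / control fraction.

6. Base your conclusion about fusion on F. A low value indicates a real defect, as expected when both parents lack the membrane fusion gene PRM1. A value near one with low R points to loss afterward. R/F approximates relative outgrowth, provided pairs form equally often. Check whether knockout products accumulate unfused nuclei.

This comparison only implies arrest or death, so ideally track single products to see which grow. The connection with karyogamy timing rests on two species and few backgrounds, and Kar5 may have other roles. Treat the expected yield as a starting guess, and test solo unisexual development separately if it interests you.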